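When does treating groups alike distort a comparison?

Fly motor nerves normally release extra transmitter when their muscle's receptors are partly blocked. Certain mutants manage this at physiological calcium but, for unknown reasons, fail in the usual low-calcium saline. Normal flies cope with both, so that saline exaggerates the defect.

Primary lung alveolar cells need fibroblasts for support in culture. Impose those fibroblasts on alveolar cells made from stem cells, and their identity drifts, making them seem poorer copies than they are. In each case, the common condition penalises just one party.

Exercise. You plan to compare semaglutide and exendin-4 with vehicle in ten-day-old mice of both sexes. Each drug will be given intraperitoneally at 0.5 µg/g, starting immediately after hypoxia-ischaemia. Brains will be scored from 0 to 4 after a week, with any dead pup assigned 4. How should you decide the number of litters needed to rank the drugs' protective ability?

Solution. Sample size depends on what is being estimated, and this design estimates each candidate's performance at one shared setting. If that setting lies outside one candidate's working range, replication only makes an unfair ranking more precise.

The dose stands where the saline and fibroblasts stood, and semaglutide is the party penalised. Its particular difficulty is that 0.5 µg/g can produce swift, sustained hypoglycaemia and deaths in injured pups, which exendin-4 does not. Low glucose probably obscures protection in survivors, and every death adds a maximum score. Semaglutide would appear useless.

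Postpone the calculation until after a pilot. Measure glucose in injured pups before injection and at 0.5, 2 and 24 hours. Titrate each drug separately, covering single semaglutide doses of about 0.1–0.5 µg/g, and correct falls with oral glucose, initially 2 mg/g. Report deaths and survivors' scores separately. Then calculate litter numbers using regimens that protect with normal glucose and no excess deaths, taking 0.25 µg/g plus glucose as the first candidate for semaglutide.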